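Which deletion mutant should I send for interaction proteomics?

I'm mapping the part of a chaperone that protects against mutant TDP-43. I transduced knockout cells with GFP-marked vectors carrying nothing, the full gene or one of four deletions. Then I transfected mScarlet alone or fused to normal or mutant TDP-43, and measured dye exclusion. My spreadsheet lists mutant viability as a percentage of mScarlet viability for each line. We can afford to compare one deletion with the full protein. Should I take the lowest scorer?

Check the denominators before you spend the money. A deletion that destroys chaperone function may leave cells unable to tolerate even mScarlet. Both terms of your percentage then fall, so the deletion you most want could look fully functional.

Run all six lines with reagent-only wells alongside the three plasmids, unless you already have those wells. At 48 hours, divide each plasmid's viable fraction by its own line's reagent-only fraction. Skip the red gate for reagent-only wells, check that their raw values are comparable, and see whether the ranking survives using the same gates everywhere.

If mScarlet is close to one throughout, your spreadsheet stands. Otherwise, rank on mutant/reagent, which equals (mutant/mScarlet) × (mScarlet/reagent). Your current score omits that second factor. Choose a properly expressed deletion that behaves like empty vector where the full gene restores survival.

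Keep both controls beside the ranking. If they suffer in the same lines, you may be mapping tolerance of overexpression generally, which affects how you interpret the interactors. Evidence for this effect is limited, so let your own wells establish its size.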